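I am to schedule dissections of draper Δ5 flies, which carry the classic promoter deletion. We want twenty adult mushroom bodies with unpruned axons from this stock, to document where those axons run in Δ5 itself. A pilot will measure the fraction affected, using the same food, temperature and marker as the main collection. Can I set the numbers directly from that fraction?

An accepted null with its coding sequence intact makes me pause, because leftover product can do much of a gene's work. Indeed, Δ5 retains Draper and mostly prunes normally, while a coding null is fully penetrant. Before inferring a redundant receptor, I would need a verified protein null.

But that error requires treating the stock as Draper-free, and we are only describing Δ5. Whatever its remaining protein does is already included in the pilot's frequency.

I will schedule as usual, dividing twenty by the affected fraction to get the number of mushroom bodies to examine. I will allow two per brain, with a margin for sampling variation and damaged specimens.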